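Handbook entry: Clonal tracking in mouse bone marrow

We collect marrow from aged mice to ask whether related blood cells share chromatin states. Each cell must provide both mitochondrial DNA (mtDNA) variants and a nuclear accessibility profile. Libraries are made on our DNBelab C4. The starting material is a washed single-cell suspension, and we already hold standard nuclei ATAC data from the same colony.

Run all spins for 5 minutes at 4°C.

1. Keep the cells whole, because isolating nuclei discards most mtDNA.
2. **Fix in 1 mL of precooled absolute methanol for 10 minutes on ice.** This choice matters most. Formaldehyde, as used on 10x, leaves under a fifth of C4 fragments mitochondrial. With methanol, expect half or more, plus better transcription start site enrichment. Crosslinks may obstruct the polymerase inside droplets, and methanol forms none.
3. Spin at 300 × g, resuspend in 1 mL of cold PBS and spin again to remove the fixative.
4. Permeabilize for 10 minutes on ice in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. Omit Tween-20 and digitonin to retain mtDNA.
5. Remove detergent with three 1 mL washes at 400 × g, using that buffer at pH 7.4 without NP-40.
6. Resuspend in PBS with 1% BSA, count with DAPI and tagment.
7. Check the mitochondrial fraction in one sample first, since the evidence is limited and cell types differ.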